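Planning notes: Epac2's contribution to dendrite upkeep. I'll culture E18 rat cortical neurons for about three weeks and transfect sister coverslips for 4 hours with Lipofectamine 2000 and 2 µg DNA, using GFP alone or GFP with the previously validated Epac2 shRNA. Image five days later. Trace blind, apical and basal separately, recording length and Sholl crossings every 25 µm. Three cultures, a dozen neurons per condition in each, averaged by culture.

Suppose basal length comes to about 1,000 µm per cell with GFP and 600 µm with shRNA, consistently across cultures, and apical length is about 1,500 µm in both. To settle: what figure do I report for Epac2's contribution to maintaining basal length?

Separating apical from basal dendrites is a method built on pyramidal cells in tissue, so I first ask what it relies on. It needs a recognisable main dendrite and an arbor that can be assigned to one cell. Dissociated cultures lose the pial surface as a landmark, but many three-week cortical neurons retain a pyramidal shape with one thick, dominant dendrite. Sparse transfection isolates them, and their nearly flat arbors can be traced whole. Misclassification would have to shift 400 µm per cell to explain this result, and that length should then turn up in the apical total. It doesn't, so I dismiss that explanation.

Next, calling this maintenance assumes that the arbor was already built. In young neurons, a deficit could simply be failed growth. At three weeks, though, growth has slowed considerably. For it to explain the whole gap, controls would have to grow from 600 to 1,000 µm in five days, which is unlikely. Some growth may contribute, but loss of existing dendrite is the likelier main cause.

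Finally, I wonder about the hairpin itself, since GFP alone matches the transfection but not shRNA expression. General toxicity would probably shorten apical dendrites too, and these are unchanged. With a previously validated construct, I favour an Epac2 effect, although an shRNA-resistant rescue would be the direct test of specificity.

I would therefore report that five days of Epac2 knockdown reduced basal dendritic length by about 40%, or 400 µm per cell, relative to GFP controls, with no detectable apical change. I would calculate the interval from the three paired culture means. That supports a selective role in basal maintenance, with the figure describing this knockdown over this period, since complete loss of Epac2 could do more.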